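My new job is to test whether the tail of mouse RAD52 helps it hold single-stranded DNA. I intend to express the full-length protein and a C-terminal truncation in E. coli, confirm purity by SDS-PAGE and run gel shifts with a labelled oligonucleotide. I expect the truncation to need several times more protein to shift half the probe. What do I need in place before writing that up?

A quick conclusion could credit the tail with DNA binding when the samples really differ in ring form. Human RAD52 can form open and closed rings that SDS-PAGE cannot distinguish. In one lab's untagged bacterial preparations, tail deletions favour closed rings, which bind roughly tenfold more weakly. Labs differ, with some preparations showing only closed rings, so for mouse protein this is a reason to look.

I will run both proteins on high-resolution cation exchange and identify the peaks by electron microscopy. My gel shifts will compare matching forms, preferably open with open.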